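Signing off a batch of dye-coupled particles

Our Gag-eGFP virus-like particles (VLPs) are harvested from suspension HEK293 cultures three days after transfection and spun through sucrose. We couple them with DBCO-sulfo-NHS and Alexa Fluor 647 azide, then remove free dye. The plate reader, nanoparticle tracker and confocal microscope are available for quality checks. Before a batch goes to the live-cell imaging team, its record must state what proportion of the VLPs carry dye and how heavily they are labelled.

Most people first divide total dye by total particles and accept a high number. However, the cushion also collects extracellular vesicles (EVs), which can take nearly all the dye despite budding from the same cells. An average approaching a thousand dyes can leave only around 5% of VLPs visibly labelled, and raising it does not prove success. Test first whether EVs explain the signal.

1. Track particles by eGFP fluorescence and by scattering. Calculate f = 1 − VLPs/total, because the balance depends on the EV share.
2. Determine mean dyes per particle, M, subtracting a reaction without DBCO to exclude nonspecific dye. Record M/f, the load each EV would need to account for everything.
3. Label EVs from mock-transfected cells under identical conditions, at the batch's EV concentration, to find their dyes per particle, E. This is the key comparison. Match the culture history, since EVs from untransfected plateau cultures can take roughly double the dye.
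4. Report (M − fE)/(1 − f) as dyes per VLP. Propagate replicate errors, because a small difference between large numbers may be indistinguishable from zero.
5. Image both channels, since step 4 assumes that mock and co-produced EVs behave alike. Count Gag-only, dye-only and double-positive spots, separating peaks more than about 200 nm, or one diameter, apart. Report double positives over all Gag-positive spots.
6. Compare the dye-only share of spots with f. A match suggests that almost every EV is labelled, though only indirectly, because unlabelled EVs are invisible.
7. Compare the populations' brightness too. Confocal negatives may carry tens of dyes that single-molecule imaging could reveal.
8. If both the balance and the images point to EVs, offer EVs as the carrier, or test genetic display if VLPs are essential.

These expectations rest on one production system, so repeat the checks whenever cells, chemistry or particle type change. They do not apply to non-enveloped VLPs.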